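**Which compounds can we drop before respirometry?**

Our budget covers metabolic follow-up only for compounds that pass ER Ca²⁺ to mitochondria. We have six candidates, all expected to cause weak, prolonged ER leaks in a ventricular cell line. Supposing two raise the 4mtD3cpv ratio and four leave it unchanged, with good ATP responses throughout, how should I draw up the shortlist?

**Best answer:** Most people would drop the four, but ATP validates only the detection of large transients. With resiniferatoxin in one cardiac line, mito-R-GECO1 can rise while 4mtD3cpv stays flat, probably through greater sensitivity. You therefore risk discarding real hits.

Keep the two responders and retest the others with mito-R-GECO1, including time-matched vehicle and matrix pH controls, because drift or pH could mimic uptake. Shortlist any whose rise survives both checks. Drop those that stay flat on both probes only after verifying ER release and titrating the dose.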